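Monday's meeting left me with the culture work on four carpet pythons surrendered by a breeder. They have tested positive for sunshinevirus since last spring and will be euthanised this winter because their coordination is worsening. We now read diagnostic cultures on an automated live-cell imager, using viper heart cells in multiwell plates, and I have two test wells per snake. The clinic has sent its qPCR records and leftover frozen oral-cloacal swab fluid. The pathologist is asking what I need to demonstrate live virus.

My first thought was to ask for hindbrain and lung, since that is where she expects lesions and inclusions. But after months of infection, those findings do not predict what will grow, and both organs tend to disappoint in culture. Hourly photographs cannot rescue a well that never received infectious virus. She can keep them for histology.

The best material is probably already in the clinic's box. I will sort each snake's swabs by viral load and take the strongest, even if it dates from spring, since late loads are often lower. I dislike putting cloacal material in a shared instrument, but I can manage that by vortexing, clarifying, filtering at 0.45 µm and using antibacterial and antifungal agents.

For the other well, I will request unfixed liver and kidney to pool, homogenise and clarify.

I will passage about weekly alongside samples from uninfected snakes, and verify any syncytia by qPCR of the supernatant. The evidence behind this order is limited, so I will freeze spares. Two blank wells would send me to another strong swab, and would not show that the snake was uninfected.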